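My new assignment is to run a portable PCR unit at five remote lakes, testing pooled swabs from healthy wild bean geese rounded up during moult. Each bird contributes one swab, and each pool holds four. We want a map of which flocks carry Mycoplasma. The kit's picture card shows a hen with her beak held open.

A pool turns positive only when one of its swabs has picked up the organism, and in healthy wild geese that mostly happens at the cloaca. Copying the card could miss the great majority of carriers and leave whole flocks looking clear. I will gently rotate each swab against the lining 1–2 cm inside the vent, then run genus-level PCR with an inhibition control. Evidence from live geese is scant, so, if permitted, I will also test some birds individually at both sites and compare.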